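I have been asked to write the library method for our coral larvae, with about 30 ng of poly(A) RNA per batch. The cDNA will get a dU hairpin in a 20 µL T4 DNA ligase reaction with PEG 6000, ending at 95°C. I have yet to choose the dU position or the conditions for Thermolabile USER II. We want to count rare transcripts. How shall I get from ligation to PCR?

With so little RNA, I am tempted to carry the whole tube forward. But keeping all of a sample also keeps all its neighbours, and they can cost more signal than a separation would. Marine chemists meet this when they pool surfactant extracts: the negatively charged compounds conceal the positively charged ones from the measuring dye, probably by binding them.

My unpurified ligation would be that pooled extract. If it hampers hairpin opening, cDNAs will amplify poorly and I will score rare transcripts as absent.

It does hamper it, though nobody knows how. Only about one ligated molecule in ten is cut in the heated mixture, even though free adapter is cut almost completely in ligation buffer. A column takes roughly 10% of the product, possibly more at my scale, and then about 85% of the remainder opens.

So I will specify a stem dU, since the loop cleaves worse. I will top up the cooled ligation to 50 µL, purify on silica suited to short single strands, and elute in 16 µL water. That gets 2 µL of 10× CutSmart and 2 U of USER II for 15 minutes at 37°C, followed by a second column to remove adapter fragments.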